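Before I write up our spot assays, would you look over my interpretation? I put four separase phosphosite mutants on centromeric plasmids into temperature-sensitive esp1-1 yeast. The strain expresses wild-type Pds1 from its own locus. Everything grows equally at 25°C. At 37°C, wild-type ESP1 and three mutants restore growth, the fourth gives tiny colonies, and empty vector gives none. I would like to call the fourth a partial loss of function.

Your interpretation is the right one for this strain. Growth can run opposite to separase activity when securin is partially depleted, as with a Pds1 degron, because those cells may already have more activity than they can tolerate. Your cells have normal securin and fail at 37°C because their separase is defective. Rescue by wild-type ESP1 confirms that supplying function improves growth, so proceed with a standard complementation analysis.

1. Repeat the dilution series with several independent transformants, starting from matched cell densities on medium that selects for the plasmid.
2. Keep wild-type ESP1 and empty vector on every plate, and photograph all plates after the same incubation.
3. Compare tagged mutant and wild-type protein levels at 37°C to see whether poor rescue reflects reduced abundance.

If the pattern holds, report the fourth mutant as a partial loss of function at 37°C. Describe the other three as complementing under these conditions, since mild defects can escape a growth test. These plates measure function in cells, so make no claim about catalytic rate.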